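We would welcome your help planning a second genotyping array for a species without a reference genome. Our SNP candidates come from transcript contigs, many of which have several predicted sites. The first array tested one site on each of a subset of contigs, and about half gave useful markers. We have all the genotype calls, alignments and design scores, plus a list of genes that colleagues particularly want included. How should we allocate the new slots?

Give contigs whose assay failed the same priority as untried contigs, and put those with a monomorphic result at the back of the queue. Failure probably arose from something near that one site, such as an intron or an unrecognised variant. Monomorphism suggests that the prediction came from read errors or a rare haplotype, which may account for the contig's other candidates as well. Dropping both groups wastes good contigs, while retrying both equally wastes slots.

1. Sort the earlier results into failed, monomorphic, polymorphic and probably paralogous. Suspect paralogy when more than about 90% of individuals appear heterozygous.
2. Fill the array from untried and failed contigs first. On the latter, choose sites whose oligos avoid the previous binding positions.
3. Turn to monomorphic contigs only for spare slots or essential genes, however attractive their scores. Allow about three assays per usable marker, compared with two elsewhere.
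4. Within each group, prefer a minor allele seen in at least three reads, ideally from different individuals. This is reasonable but untested, and it will shift the panel toward common alleles.
5. Make your colleagues' choices meet the same standard. Interest in a gene adds nothing to the evidence that its SNP is real.
6. Forecast from your first array by multiplying the fraction of assays that worked by the fraction of those that were polymorphic. Apply that yield to comparable untried and failed contigs, and about two-thirds of it to monomorphic ones.
7. After a pilot or the full run, recalculate both fractions for each group with binomial confidence intervals, and adjust the priorities.

The evidence behind this ranking is limited, and the explanation is inferred. Failures may repeat more often if exons are short or polymorphism is very dense. Monomorphic contigs may also deserve a better place if you originally typed few individuals or a population distant from the one sequenced.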